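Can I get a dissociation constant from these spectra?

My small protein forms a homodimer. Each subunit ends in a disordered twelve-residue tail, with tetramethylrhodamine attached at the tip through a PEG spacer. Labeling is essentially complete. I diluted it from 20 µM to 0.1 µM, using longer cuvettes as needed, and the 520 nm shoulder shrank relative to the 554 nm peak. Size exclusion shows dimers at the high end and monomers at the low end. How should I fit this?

The standard approach treats more 520 nm absorbance as more dyes held together, and its weakness is that stacking also depends on whether the dyes can align. That matters for short-tethered rhodamines in a tight, rigid bundle, where opening can free them to stack and strengthen the band. Such systems need homo-FRET anisotropy to establish separation.

Your dyes are on PEG spacers at the ends of disordered tails, so they already orient freely in the protein dimer. Dissociation then takes them entirely out of each other's reach. The standard reading is right, and you can fit the spectra you have.

1. Subtract the matching buffer blank from each spectrum. Make sure the samples had equilibrated by rereading one after a further wait.

2. Calculate S = (A520 − A554)/(Cl), where C is total subunit concentration and l is path length. Unlike a peak ratio, S is linear in the fraction of subunits that are paired.

3. Write the equilibrium as Kd = [M]²/[D], with the mass balance C = [M] + 2[D]. Solving gives [M] = (√(Kd² + 8·Kd·C) − Kd)/4.

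4. Express the paired fraction as f = 1 − [M]/C, and fit S = S_mono + (S_dimer − S_mono)f by nonlinear least squares. Let Kd and both endpoints vary. The fitted S_dimer allows for the dyes being stacked only part of the time.

5. Inspect the fit and residuals against log C. Half the subunits are paired when C equals Kd, so your concentrations should extend well to both sides of that value. Widen the range if either endpoint is poorly determined, and give noisy dilute points less weight.

6. Repeat the dilution series independently to estimate the uncertainty.

Report the result as the Kd of the labeled protein, because dye stacking can itself stabilize a dimer.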